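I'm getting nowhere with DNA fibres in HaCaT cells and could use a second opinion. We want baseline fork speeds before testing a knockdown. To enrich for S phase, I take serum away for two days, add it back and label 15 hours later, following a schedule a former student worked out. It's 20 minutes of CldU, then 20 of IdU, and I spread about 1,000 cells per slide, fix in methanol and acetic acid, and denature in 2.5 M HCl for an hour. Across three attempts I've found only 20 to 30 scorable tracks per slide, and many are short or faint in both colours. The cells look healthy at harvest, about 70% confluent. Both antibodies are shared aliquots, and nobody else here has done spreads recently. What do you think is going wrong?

I suspect the synchronisation first. HaCaTs can restart slowly, so few may be replicating at 15 hours. Drop it, since asynchronous cultures have plenty of forks and starvation can distort baseline speeds.

1. Label growing cells at 40 to 60% confluence with 25 µM CldU, then 250 µM IdU, in prewarmed medium. Compare parallel EdU pulses in growing and released cells to test the schedule.
2. If tracks stay faint, try fresh antibodies, analogues and HCl, as poor timing alone wouldn't explain faintness.
3. If they stay sparse or short, check spreading with an anti-ssDNA stain. Lyse 2 µl of cells in 7 µl of buffer for 2 to 8 minutes, then tilt at about 15 degrees. HaCaTs clump, so dissociate them thoroughly.

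If problems persist, run U2OS alongside as a positive control.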